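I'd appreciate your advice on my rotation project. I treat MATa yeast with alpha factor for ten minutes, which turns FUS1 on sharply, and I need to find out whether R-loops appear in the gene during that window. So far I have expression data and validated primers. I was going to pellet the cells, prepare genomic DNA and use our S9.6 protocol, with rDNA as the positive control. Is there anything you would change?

Yes, fix the cells before pelleting and use R-ChIP. Your protocol could detect rDNA perfectly yet miss FUS1, as hybrids at rapidly activated genes may not withstand unfixed extraction.

Express FLAG-tagged RNase H1, add pheromone, then crosslink at growth temperature for ten minutes in 1% formaldehyde. Quench, prepare sonicated chromatin, collect it on anti-FLAG agarose and quantify the recovered DNA. FUS1 should exceed its untreated level, an intergenic amplicon and a pheromone-treated empty-vector sample.

Enrichment supports hybrids only indirectly. Better detection at pheromone genes is still an extrapolation, so compare both assays on parallel cultures.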